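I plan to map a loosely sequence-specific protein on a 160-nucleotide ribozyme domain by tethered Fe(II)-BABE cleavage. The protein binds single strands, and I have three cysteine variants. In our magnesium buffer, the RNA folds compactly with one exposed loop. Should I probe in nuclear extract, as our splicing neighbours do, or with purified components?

Best answer: A protein with loose preferences raises the question of where else it could sit. Given long stretches of accessible sequence, it occupies many weak sites, and its attached probe marks them all. That blurs maps on naked pre-mRNA, where dilute nuclear extract can help, probably because its proteins cover those sites.

Your RNA, however, is compactly folded and offers one loop. It lacks the open stretches that would scatter the cuts, and purified components work for structured RNAs. Extract would bring radical scavengers with little to offset them.

Use the purified system. Fold the RNA, bind each conjugate, cleave with fresh ascorbate and peroxide, and compare the bands with those from mock-conjugated cysteine-free protein.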